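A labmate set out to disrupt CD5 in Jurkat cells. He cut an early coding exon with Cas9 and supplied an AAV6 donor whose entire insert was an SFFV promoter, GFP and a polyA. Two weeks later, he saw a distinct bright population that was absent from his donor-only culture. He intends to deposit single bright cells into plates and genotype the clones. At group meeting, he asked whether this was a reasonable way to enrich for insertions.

Sort the bright cells as planned, using the donor-only culture to set the gate. In this experiment GFP needs only to mark cells that have retained the cassette, and it does that job.

A reporter with its own promoter causes trouble when it is taken as proof that a promoterless cDNA just upstream is being expressed. The reporter can glow while that cDNA stays silent, possibly because the added promoter suppresses the native one. His insert contains no cDNA, and his purpose is to stop CD5 production. There is no restored protein for GFP to misrepresent, so a 2A-linked redesign is unnecessary.

He should deposit one live bright cell per well and expand the clones. Junction PCR, with one primer outside each homology arm, will identify correct insertions. He should then sequence any allele lacking the cassette, since a single insertion is enough to make a cell green, and confirm loss of surface CD5 against parental cells. These are the normal checks for any knockout, and his approach is sound.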